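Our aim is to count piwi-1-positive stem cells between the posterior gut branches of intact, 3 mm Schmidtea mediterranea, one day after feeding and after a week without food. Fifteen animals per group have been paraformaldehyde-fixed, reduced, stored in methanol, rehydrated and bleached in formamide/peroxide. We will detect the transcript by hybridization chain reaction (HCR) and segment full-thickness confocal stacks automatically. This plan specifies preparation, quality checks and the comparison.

**Preparation.** Every bleached animal will receive DEEP-Clear S1 for 30 minutes at 37°C, because segmentation needs interior cells to be both labeled and bright. The customary proteinase K step mostly improves access and contributes nothing once S1 is used, so we will omit it.

After washing in 5× SSC with 0.1% Triton X-100, we will prehybridize (30 minutes) and hybridize (10 nM probes, two hours) at 37°C. Four 30-minute probe washes will run at 23°C, for about three times the signal of heated washes. Overnight room-temperature amplification (60 nM per hairpin) will be followed by washing, post-fixation and quenching. We will mount in ProLong Glass, avoiding Scale S4 because it destroys the signal.

**Checks.** Irradiated and no-probe animals will test specificity at this lower stringency. The supporting evidence comes from one laboratory and does not establish counting accuracy. We will therefore examine intensity against depth at unchanged settings and hand-count the deepest individual planes.

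**Comparison.** If these checks pass, we will estimate the group difference in cells per tissue volume, with animals as replicates.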